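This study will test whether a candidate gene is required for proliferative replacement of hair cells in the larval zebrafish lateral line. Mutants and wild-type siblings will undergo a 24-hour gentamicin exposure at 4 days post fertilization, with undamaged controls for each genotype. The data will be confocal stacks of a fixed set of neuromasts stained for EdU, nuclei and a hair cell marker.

The primary outcome will be EdU-positive hair cells per neuromast, averaged per larva, after labeling concurrent with damage. EdU at 500 µM will accompany 200 µM gentamicin throughout exposure, followed by a 48-hour chase in plain medium. Controls will receive EdU alone on that schedule.

We will not start EdU at washout, because precursors may already have completed S phase, which could erase the difference between damaged and normally growing neuromasts. Since support for this concern is limited and qualitative, a pilot will compare pulses during exposure, after it and spanning both.

Genotypes will be compared only if damaged wild types exceed their controls in labeling. Regeneration will be estimated separately as final hair cell number minus the mean of same-group larvae fixed at washout. Recovery without added labeling will prompt review of the pulse timing.

Starting hair cell numbers will be reported, as neuromasts tend to regain their original size. Any mutant deficit will be examined with one-day and two-day chases and cleaved caspase-3 staining, since a widening gap may reflect death of new cells.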